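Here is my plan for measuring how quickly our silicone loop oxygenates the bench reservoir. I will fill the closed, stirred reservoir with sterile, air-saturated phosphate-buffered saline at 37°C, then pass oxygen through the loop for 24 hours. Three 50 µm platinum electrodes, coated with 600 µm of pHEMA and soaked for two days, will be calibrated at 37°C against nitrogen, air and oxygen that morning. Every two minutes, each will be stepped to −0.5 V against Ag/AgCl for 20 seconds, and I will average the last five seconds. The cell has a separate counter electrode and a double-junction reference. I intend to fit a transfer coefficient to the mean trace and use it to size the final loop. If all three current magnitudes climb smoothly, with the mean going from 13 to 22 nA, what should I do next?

Going from air to pure oxygen should multiply the oxygen current by about 4.8, so with a small background your 13 nA would be heading towards 62 nA. Reaching 22 nA covers less than a fifth of that gap and implies a time constant of about five days. A small loop in a large reservoir could be that slow, but you would be fitting a nearly straight line, with no plateau to check against your calibration.

The coating cannot delay the response that much, since oxygen crosses 600 µm of hydrogel in tens of minutes. Nor are the electrodes using up the supply. Together they will consume about two nanomoles all day, while each millilitre starts with about two hundred. Sterility removes respiration, and your separate counter electrode and double junction make reference polarisation and silver contamination unlikely.

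But will a nanoampere mean the same thing tomorrow morning? The current depends on the platinum surface and the gel over it, as well as on oxygen. Two days of soaking should have settled the swelling, but soaking does not condition an electrode to 720 cathodic pulses. These can strip oxide and contaminants, and they generate alkali beneath the coating, which may loosen it. Either change could raise the current smoothly at constant oxygen. All three electrodes share their construction and treatment, so they could easily drift together.

A sensitivity gain of about 3% of the starting value per hour would produce your entire rise with no transfer at all. Even 20% over the whole day would mean that the true endpoint was about 18 nA. Your coefficient would then be roughly 75% too high, and your final loop too small. I cannot tell whether this will happen, and neither can a calibration made only beforehand.

So before fitting anything, repeat the nitrogen, air and oxygen calibration at 37°C, straight after the run, without cleaning the electrodes or changing the pulse schedule. If air still gives about 13 nA and the other points hold, size the loop. Otherwise, rerun with an optical oxygen probe.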